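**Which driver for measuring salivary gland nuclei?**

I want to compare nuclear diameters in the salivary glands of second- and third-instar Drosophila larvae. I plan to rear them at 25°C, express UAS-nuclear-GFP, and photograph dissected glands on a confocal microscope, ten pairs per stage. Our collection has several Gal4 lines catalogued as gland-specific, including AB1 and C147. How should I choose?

**Best answer**

You would be picking cells on the strength of a catalogue label, and such labels cover only the tissues that somebody examined. Anything else that the driver reaches gets the transgene too.

That matters when the transgene does damage. With the cell-death gene hid, AB1, C147, T155 and 34B leave no surviving larvae, probably because they also act in vital organs. Ablation therefore calls for GawB-derived hsp70-Gal4, kept below 30°C, with moist yeast paste as food.

Your transgene, though, is a harmless reporter. Other organs may well glow, but that can't change the diameter of a nucleus in a gland that you have dissected out. Take whichever line lights the glands at both stages, cross it to your reporter, and measure each nucleus at its widest optical section.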